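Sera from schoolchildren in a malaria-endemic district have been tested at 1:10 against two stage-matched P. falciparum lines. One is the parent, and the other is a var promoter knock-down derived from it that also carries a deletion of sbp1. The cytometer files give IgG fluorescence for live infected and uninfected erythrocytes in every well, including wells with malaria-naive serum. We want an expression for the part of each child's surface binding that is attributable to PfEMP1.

Begin with what makes a cell fluoresce. An infected cell's signal is approximately the sum of ordinary red cell background, nonspecific binding caused by infection, specific binding to PfEMP1, and specific binding to everything else. Call the last two terms E and O.

First, remove red cell background by subtracting the geometric mean of uninfected cells from that of infected cells in the same well. Second, keep only children whose parental value exceeds the naive mean plus three standard deviations, because a denominator near zero makes a ratio unstable. Third, subtract the naive mean for each line to remove nonspecific binding.

The corrected parental signal is now P = E + O. If the second line retains a fraction r of the PfEMP1 binding, and its other antigens are unchanged, its signal is M = rE + O. It follows that

(P − M)/P = (1 − r)E/P.

The simple difference therefore gives the true share only when r is negligible. With promoter knock-down alone, that condition appears to fail, and rE can make up about half of M. One would then strip the residue with 10 µg/mL trypsin, a dose that reportedly spares RIFINs.

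This line, however, also lacks SBP1. Whatever PfEMP1 it still makes is not trafficked to the surface, where antibodies could reach it on a live cell. We can take r as effectively zero, so M = O and no digestion is called for. The final step is the ordinary calculation for each child:

**PfEMP1 share = (P − M)/P, and other-antigen share = M/P.**

The derivation still assumes that O is equal in both lines. If deleting sbp1 removes some other target as well, its binding will be counted as PfEMP1. O is also a single pooled term, so it cannot be resolved into RIFIN, STEVOR or any other family.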